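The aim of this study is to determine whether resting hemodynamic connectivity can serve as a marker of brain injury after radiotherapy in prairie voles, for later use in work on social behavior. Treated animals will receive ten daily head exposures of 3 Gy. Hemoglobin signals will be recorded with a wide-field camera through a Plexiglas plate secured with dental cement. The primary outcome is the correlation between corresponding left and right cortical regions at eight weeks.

The primary analysis will compare Fisher-transformed correlations, one mean per vole, between randomized irradiated and unirradiated cohorts of equal age. Both will receive plates on the same schedule, after treatment has ended. Change from baseline will not be analyzed, because obtaining it would expose the implant to radiation. Any resulting optical deterioration could lower correlations in treated animals alone, producing a false marker that sham subtraction cannot remove. This risk is poorly characterized and untested in voles. Any amendment adding baselines must first demonstrate lasting optical equivalence of irradiated and sham plates in vivo.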